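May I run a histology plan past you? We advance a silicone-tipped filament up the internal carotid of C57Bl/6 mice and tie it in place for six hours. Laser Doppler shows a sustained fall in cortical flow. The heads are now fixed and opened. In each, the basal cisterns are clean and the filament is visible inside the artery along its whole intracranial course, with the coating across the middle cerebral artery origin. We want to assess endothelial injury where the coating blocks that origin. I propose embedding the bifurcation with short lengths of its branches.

Your proposed block is the right one. Collection must extend to the carotid canal when you are searching for a perforation, because in C57Bl/6 mice a stiff filament usually appears to exit near the sharp proximal bend. You have seen each filament lying within the artery all the way to your target. It has passed the bend, and the contact site is known.

1. Photograph each bifurcation with the filament in position. Record where the coating lies relative to the middle cerebral origin so that you can match sections to the contact area.

2. Divide the carotid and filament with fine scissors a little proximal to the region you want. Do this before lifting the brain away, so the tethered filament does not drag along the endothelium.

3. Trim a block containing the terminal carotid and short lengths of the middle and anterior cerebral arteries. Leave some underlying brain for support, and take the matching block from the opposite side.

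4. Agree with your histologist on how to handle the remaining filament. Pulling it from a fixed vessel can strip the lining, while cutting through it can tear sections. Try the procedure on a spare specimen and then keep it consistent.

5. Mark the orientation, embed the block, and collect serial sections through the middle cerebral origin and a margin on each side.

6. Stain neighboring sections with H&E and an endothelial marker such as CD31. Score the fraction of the luminal circumference that has lost its lining, using coded slides and the same anatomical levels in every mouse.

7. Summarize the scores per animal and compare the two sides. Bear in mind that the opposite artery controls for fixation and staining, but not for damage caused by filament removal.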